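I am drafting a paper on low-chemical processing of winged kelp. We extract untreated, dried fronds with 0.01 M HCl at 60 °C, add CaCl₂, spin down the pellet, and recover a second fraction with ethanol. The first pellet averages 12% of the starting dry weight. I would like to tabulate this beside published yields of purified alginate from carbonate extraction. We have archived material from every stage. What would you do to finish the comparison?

What stands out is the 0.01 M acid with no carbonate step afterwards. That treatment releases fucoidan, while most alginate remains in the fronds, probably held by calcium. Your pellet may be largely non-alginate, with less mannuronic acid than fucose. Weighing suits verified, purified alginate, but here it could mislead by severalfold to an order of magnitude. Supporting data are sparse, so let your archive decide.

Obtain dry masses for fronds, residue and both washed fractions. Digest some of each for one hour at 30 °C in 72% sulfuric acid, dilute to 4%, and heat for one hour at 121 °C. Carry a known alginate through to correct for losses. Determine sugars by anion-exchange chromatography, and measure ash on undigested material.

With M and G as the corrected mannuronic and guluronic acid mass fractions, tabulate 100 × 0.907 × (M + G) × pellet mass ÷ dry frond mass. Report the ethanol fraction likewise, because calcium can miss dissolved alginate, and name both by composition. For every sugar, verify that the grams recovered do not exceed the grams in the fronds less those in the residue.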